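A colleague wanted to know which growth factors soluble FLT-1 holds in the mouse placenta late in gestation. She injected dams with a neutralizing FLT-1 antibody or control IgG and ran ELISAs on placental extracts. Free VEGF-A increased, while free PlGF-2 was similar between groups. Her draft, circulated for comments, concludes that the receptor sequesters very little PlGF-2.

Test whether this antibody removes already bound PlGF-2 before keeping that conclusion. A large pool that the antibody cannot release would give the same flat result. VEGF-A is no proxy, because ligands with overlapping sites can differ in how readily they are displaced.

Coat and block an FLT-1 plate, then load each ligand in its own wells, starting at 2 ng/ml for two hours at room temperature. Follow with six hours of ligand alone, ligand with isotype, or ligand with antibody spanning the expected placental exposure. Wash and develop with biotinylated anti-ligand antibody and streptavidin-HRP. After background subtraction, one minus the antibody-to-isotype signal ratio gives the fraction displaced. Also confirm that her ELISA standards are unaffected by antibody and suppressed by excess receptor.

Should PlGF-2 be released, the draft can propose a small pool or fast clearance. Otherwise, she needs a validated displacer, a measurement of complexes, or receptor depletion. Evidence for selective release is limited to one antibody on immobilized receptor, so her own reagent could go either way.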